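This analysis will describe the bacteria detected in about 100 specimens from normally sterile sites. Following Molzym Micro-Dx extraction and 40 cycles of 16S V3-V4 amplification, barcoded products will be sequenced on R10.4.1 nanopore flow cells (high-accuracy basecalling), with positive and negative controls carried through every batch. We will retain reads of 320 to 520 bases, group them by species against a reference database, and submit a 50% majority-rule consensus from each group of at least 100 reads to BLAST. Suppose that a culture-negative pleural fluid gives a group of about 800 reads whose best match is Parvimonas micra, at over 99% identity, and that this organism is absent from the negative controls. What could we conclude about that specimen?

The identification rests on the consensus, so we need to consider whether nanopore basecalling errors could survive into it and point to the wrong species. Individual R10.4.1 reads called in high-accuracy mode have error rates of roughly 1 to 3%, but an error enters a majority-rule consensus only if about half the reads share it at the same position. With 800 reads, scattered errors are outvoted. Systematic errors, chiefly in long homopolymers, might leave a base or two wrong, which is at most about 0.5% of this amplicon. That could matter between species with nearly identical V3-V4 sequences, but P. micra differs from other commonly encountered anaerobic cocci by many times that amount. Illumina sequencing would be expected to give the same name.

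The group is also eight times our read threshold, and its absence from the negative controls argues against reagent contamination. The finding makes clinical sense, because P. micra is an oral anaerobe and a recognised cause of pleural infection. It grows slowly and is readily missed by culture after antibiotics or exposure to air, while its DNA remains detectable.

We would therefore conclude that the specimen contains P. micra DNA, and report it at species level as a likely pathogen missed by culture.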